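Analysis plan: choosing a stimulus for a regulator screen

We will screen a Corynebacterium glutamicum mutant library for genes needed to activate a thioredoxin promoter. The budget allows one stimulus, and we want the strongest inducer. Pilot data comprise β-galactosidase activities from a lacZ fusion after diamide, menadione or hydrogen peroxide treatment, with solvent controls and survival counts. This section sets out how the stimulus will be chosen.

We will choose by native transcript induction, measured by quantitative RT-PCR against a verified steady reference in three independent cultures. Oxidants can lower β-galactosidase activity unequally, unnoticed by solvent or survival controls, so the pilot could favor the wrong stimulus.

Because harmless doses are poorly established, each dose will be tested on extract from untreated, LacZ-expressing cells and on cells carrying a constitutive fusion. Screening by activity will proceed only if, within replicate scatter, the extract retains its activity and cellular activity keeps pace with lacZ mRNA. Otherwise, we will lower the dose and retest.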